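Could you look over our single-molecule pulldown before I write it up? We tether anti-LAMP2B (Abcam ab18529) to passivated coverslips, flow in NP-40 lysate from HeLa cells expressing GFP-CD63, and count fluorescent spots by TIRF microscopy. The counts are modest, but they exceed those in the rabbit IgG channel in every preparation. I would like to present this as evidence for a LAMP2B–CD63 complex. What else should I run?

The usual test is to compare spots with IgG, but that cannot reveal which isoform holds the CD63. Antibody ab18529 can also capture substantial LAMP2A, which associates with CD63 and could account for your spots.

Run a bead pulldown with your lot and blot the eluate with anti-LAMP2A ab18528, since evidence for this co-capture comes from one cell line. If LAMP2A appears, knock it out by targeting exon 9A, confirm that LAMP2B and GFP-CD63 remain, and count again. Claim the complex only if the excess spots persist without LAMP2A and vanish without LAMP2B.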